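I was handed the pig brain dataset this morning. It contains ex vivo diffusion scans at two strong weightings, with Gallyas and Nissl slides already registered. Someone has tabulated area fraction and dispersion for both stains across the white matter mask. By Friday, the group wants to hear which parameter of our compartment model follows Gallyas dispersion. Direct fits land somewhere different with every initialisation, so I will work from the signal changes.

The natural first move is to regress signal on Gallyas dispersion by itself. But my most dispersed voxels probably have the least myelin. Either property reduces anisotropy, so the verdict hangs on a tiny spherical mean shift, which density would supply. I could confidently announce extra-axonal space replacing axons and be wrong.

I will instead fit shell means and anisotropies against all four centred metrics simultaneously, plus an intercept, and compare the dispersion coefficients with simulated parameter changes. Since precedent is slim, I will inspect the correlations and keep the solo fit for comparison.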